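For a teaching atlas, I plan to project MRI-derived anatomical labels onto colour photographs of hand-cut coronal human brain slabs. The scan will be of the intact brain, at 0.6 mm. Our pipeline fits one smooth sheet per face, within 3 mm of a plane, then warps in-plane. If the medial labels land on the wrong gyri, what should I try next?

**Best answer:** Look at what the pipeline is forbidden to change. When part of a model is held at a wrong setting, the error turns up in whatever can still move. In crystallography, imposing the wrong pose on a reaction product leaves unexplained density, which invites you to build in an intermediate that was never there.

Your locked part is the sheet. Adding more in-plane flexibility would merely reshape labels drawn from the wrong depth, making an incorrect atlas look tidier.

A flat knife cut can correspond to different MRI depths on the left and right. The fissure changes width, and the hemispheres probably shear front to back. So run the registration separately under two 3D hemisphere masks. End each run by freeing all three displacement directions at roughly 32 control points, with bounds wide enough for 6.5 mm in depth. Blend the transformations across the midline. The evidence for blending is visual, so overlay the gray-white boundary and check independent landmarks before transferring labels.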